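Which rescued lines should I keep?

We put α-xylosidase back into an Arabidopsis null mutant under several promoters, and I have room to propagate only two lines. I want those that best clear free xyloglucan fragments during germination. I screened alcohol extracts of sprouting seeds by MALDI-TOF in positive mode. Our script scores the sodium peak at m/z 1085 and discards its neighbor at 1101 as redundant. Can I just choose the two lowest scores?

That could select a line still full of fragments. When germinating seeds lack this enzyme, much of the free oligosaccharide signal can come from an oxidized form. Its sodium adduct (1101.333) merges with the ordinary potassium adduct (1101.312), so your script may be discarding evidence of incomplete rescue. Adding the peaks would still leave you unsure what remains.

Rank the lines using high-resolution LC-MS/MS in negative mode, with wild type and the null as controls. Integrate the deprotonated pairs 1061.341/1077.336 and 1223.394/1239.389, keeping all four areas separate. A 15.995 Da gap here cannot come from swapping metals. Confirm reducing-end oxidation by fragmenting 1077 to 941, a 136 Da loss that replaces the usual 120 Da loss. Include an unmodified standard in the workup to catch oxidation at the bench.

Normalize to sucrose if it is steady across lines, then keep the lines closest to wild type for both forms. Compare each form with itself across samples, since unequal ionization prevents reading their ratio as molar proportions.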